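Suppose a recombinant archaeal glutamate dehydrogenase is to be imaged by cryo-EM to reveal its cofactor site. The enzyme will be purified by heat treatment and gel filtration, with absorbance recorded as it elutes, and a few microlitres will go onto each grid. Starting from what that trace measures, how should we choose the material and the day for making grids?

Vitrify each resolved enzyme peak separately, straight after elution. Absorbance measures amount, and elution position reflects size, so neither establishes structural usefulness. Indeed, one bacterial protein reportedly crystallizes only from its initially minor dimer, which increases at 4 °C while crystallization deteriorates. It follows that neither the largest peak nor a growing one is necessarily best. Whether this affects our grids must be tested by imaging. Aged material qualifies only when a small, newly separated sample performs as well as its fresh counterpart. We therefore book the plunge freezer for purification day.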